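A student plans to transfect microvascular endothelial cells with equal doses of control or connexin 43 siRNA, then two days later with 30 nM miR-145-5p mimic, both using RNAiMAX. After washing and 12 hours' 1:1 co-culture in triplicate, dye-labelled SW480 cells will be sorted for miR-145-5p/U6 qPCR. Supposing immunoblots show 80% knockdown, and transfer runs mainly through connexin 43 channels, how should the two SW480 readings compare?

If this experiment misled despite a convincing immunoblot, the fault would lie in something the blot cannot see, namely how much mimic the donors held or how it reached the sorted sample.

Poorer loading of the knockdown donors would imitate blocked transfer. However, both groups receive the same siRNA dose and lipid exposure, so general effects of the first transfection are shared. Lipid complexes enter by endocytosis, which does not require connexin 43 channels. Explaining a severalfold drop would take a severalfold loading defect specific to the knockdown, which is unlikely. Measuring miR-145-5p in an aliquot of donors would confirm this.

The opposite error, a falsely small difference, could come from mimic that bypasses the channels. Lipid complexes surviving the wash could transfect SW480 cells directly, or a few heavily loaded endothelial cells could enter the sort as doublets. Either would add signal to both arms, but would hide the effect only if it rivalled or exceeded channel delivery. Dominant uptake of leftover complexes would contradict the supposition that mimic arrives mainly through connexin 43, and a no-contact culture with a final-wash control would help check for released material. Donor contamination can be kept low with a non-transferable dye, strict singlet gating and CD31 exclusion.

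Under the stated assumptions, SW480 cells cultured with knockdown donors should show clearly lower miR-145-5p/U6 than those cultured with control donors. Connexin 43 turns over within hours, so two days is enough to deplete the channels, and silencing should persist through the co-culture. A fall of roughly severalfold is plausible, though it need not match the 80% protein loss. The reading will probably remain above that of SW480 cells cultured alone, because residual channels and minor routes still deliver some mimic.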